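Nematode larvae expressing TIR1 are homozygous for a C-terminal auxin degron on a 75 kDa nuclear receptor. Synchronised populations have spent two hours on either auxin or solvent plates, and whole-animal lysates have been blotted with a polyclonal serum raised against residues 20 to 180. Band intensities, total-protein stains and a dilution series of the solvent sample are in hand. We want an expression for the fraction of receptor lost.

Write the background-subtracted intensity of a band as I = a × L × c. Here L is the amount of lysate loaded, c is the receptor's concentration in it, and a is the signal produced per unit of receptor.

The factor a can collapse to zero when a tag is joined to the very terminus against which a serum was raised. This serum binds near the N terminus, hundreds of residues from the junction, so that concern does not apply and the ordinary ratio holds.

Dividing each intensity by its lane's total-protein stain removes L and leaves a normalised signal N, proportional to a × c. Both populations contain the same fusion and were probed on one membrane, so they share the same a. It follows that N(auxin) / N(solvent) = c(auxin) / c(solvent), and therefore:

Fraction lost = 1 − N(auxin) / N(solvent).

Measure the band at 75 kDa plus the tag's mass, keeping within the linear part of the dilution series. If the auxin band is undetectable and the faintest detectable dilution is a fraction d of the full load, report a loss greater than 1 − d.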